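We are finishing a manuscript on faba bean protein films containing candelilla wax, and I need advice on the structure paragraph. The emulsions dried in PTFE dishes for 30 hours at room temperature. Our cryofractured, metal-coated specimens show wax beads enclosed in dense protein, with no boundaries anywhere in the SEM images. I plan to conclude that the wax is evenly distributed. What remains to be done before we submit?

Hold that conclusion until you have located the wax by color. Fracture SEM emphasizes surface shape and can show beads while concealing wax-rich outer layers.

Repeat the casting with Sudan III-stained wax. Inspect cross-sections at about 200× by differential interference contrast beside an unwaxed control, then image both faces by SEM, remembering that wax can also collect against the dish.

Report partial stratification if dyed bands accompany the beads. Claim dispersion only if dye runs throughout and both faces concur. Missed layering is sparsely documented, so let your own sections decide.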